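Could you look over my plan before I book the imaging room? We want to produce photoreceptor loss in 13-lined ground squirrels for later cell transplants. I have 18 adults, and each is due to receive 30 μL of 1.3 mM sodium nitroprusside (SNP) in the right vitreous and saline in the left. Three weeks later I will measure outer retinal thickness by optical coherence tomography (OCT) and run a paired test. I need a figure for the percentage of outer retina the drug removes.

Change the allocation before you inject. At this dose, SNP can also damage the opposite, saline-injected eye, so your paired test could understate the effect or miss it. With equal baselines, fractional losses of t on the right and c on the left appear as 1 − (1 − t)/(1 − c). If the right lost half and the left a quarter, you would report only a third.

1. Randomly assign some squirrels to matched saline injections in both eyes, balancing age and season. These are your controls. The rest get SNP and saline as planned. Allow for some treated animals not responding.
2. Scan both eyes of every animal before injection and on days 1, 3, 7, 14, and 21. The retina is distorted early on, so judge thinning from day 14.
3. Take volume scans and measure several locations registered to baseline. Damage is patchy, so also record lesion extent and outer band integrity, with the grader masked to treatment.
4. For each eye, calculate loss = 1 − follow-up thickness/baseline thickness. Average the two eyes of each control, since the animal is the independent unit.
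5. Subtract mean control loss from mean loss in SNP eyes. Multiplied by 100, this is the figure you want.
6. Repeat that comparison for the treated animals' left eyes, and report how many have lesions, because a mean can hide them. Do not subtract their loss from the right eyes' loss, as that would remove real drug damage.

The evidence for injury to the opposite eye is limited and lacks histological confirmation. Its mechanism and average size are unknown, so there is no correction factor, and leaving the left eye uninjected is not known to protect it. Step 6 will show whether it happens in your animals.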